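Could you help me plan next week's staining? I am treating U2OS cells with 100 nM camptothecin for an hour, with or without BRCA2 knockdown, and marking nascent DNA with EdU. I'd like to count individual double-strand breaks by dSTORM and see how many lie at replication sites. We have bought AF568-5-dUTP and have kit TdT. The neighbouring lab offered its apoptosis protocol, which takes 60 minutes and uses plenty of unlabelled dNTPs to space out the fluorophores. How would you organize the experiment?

Change the nucleotide balance and the incubation first. TdT seems much slower with AF568-5-dUTP than with those spacers, so your neighbours' recipe can fill a tail without putting any fluorophore in it. Their apoptotic nuclei have ends to spare, whereas you would lose breaks from your count.

1. After treatment and the EdU pulse, pre-extract the cells, fix them and wash.
2. Cover each coverslip with about 100 µL of TdT buffer holding **50 µM AF568-5-dUTP and just 10 µM total dNTPs**, plus roughly 4 µL of your enzyme.
3. Give the reaction **12 hours at 37 °C**. Exclude light and humidify the chamber generously so that nothing dries.
4. Rinse three times with PBS and block for 30 minutes. Only then click the EdU and apply antibodies.
5. Before committing your knockdown samples, try several times and dNTP levels on matched camptothecin-treated coverslips. Pick a setting where counts above background stop rising and a control lacking TdT stays nearly empty. The recipe reflects one lab's qualitative experience, and the total dNTP figure is my starting interpretation, since it could mean 10 µM each. Whether zero would be better is also open.
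6. Test what you are labelling, because TdT extends other free 3′ ends too. An hour of 200 ng/mL neocarzinostatin should raise overlap with Ku or MRE11. Four hours of 1 mM hydroxyurea, which stalls forks with little breakage, should not.
7. For every overlap measurement, shuffle one channel's clusters within the nucleus about 20 times. Divide the real overlap count by the shuffled average, so that chance gives 1. Expect some enrichment at EdU sites even without drug, and compare each knockdown or control sample with its own untreated counterpart.

Present the counts as comparisons between conditions. Even at the plateau, you will not know what proportion of breaks you have detected.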